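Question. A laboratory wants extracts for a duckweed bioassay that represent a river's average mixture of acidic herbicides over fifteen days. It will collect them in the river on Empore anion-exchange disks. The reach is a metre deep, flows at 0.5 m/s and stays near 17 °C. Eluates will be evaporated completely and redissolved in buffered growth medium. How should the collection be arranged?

Model answer. Harm to the plants from the eluent is the obvious worry, but evaporation and buffering deal with that.

The important feature is that the period of interest may outlast the collecting device. Any accumulating sampler has two limits: how long it holds together, and how long it gathers in proportion to exposure. Passing the first endangers the sample, and passing the second distorts it.

Bare disks are attractive here because they gather material faster. In such a current, however, they can begin to lose integrity after about seven days, through an unidentified process, so a single fifteen-day set might be barely extractable. Herbicides that equilibrate quickly would also be underrepresented, making the mixture seem less harmful than it is.

Bare disks suit only screens of roughly one to four days. The laboratory should cover its disks with 0.2 µm polyethersulfone membranes and calibrate them in that form. Covering extends physical life, but some herbicides still reach half of equilibrium in six days. Three successive five-day deployments are therefore a sensible design, provided that calibration confirms the half-times. Inspect each set on retrieval, pool the extracts, and use each compound's sampling rate to relate the tested mixture to the river.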